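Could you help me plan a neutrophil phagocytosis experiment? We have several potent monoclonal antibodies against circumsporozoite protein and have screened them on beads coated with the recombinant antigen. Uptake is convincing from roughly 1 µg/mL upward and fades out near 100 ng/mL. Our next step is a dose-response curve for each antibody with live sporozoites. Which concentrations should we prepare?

Put your highest dose near the point where bead activity vanishes, and dilute from there: 125, 25, 5, 1, 0.2 and 0.04 ng/mL. Beads can greatly understate potency, and live sporozoites may be engulfed efficiently at just a few ng/mL. Reusing the bead range would probably miss the rising part of the curve and could kill parasites directly. This series is extrapolated from limited evidence, so compare your first run with no-antibody wells. Shift lower if uptake is high throughout, or extend upward, watching viability, if it is still climbing.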